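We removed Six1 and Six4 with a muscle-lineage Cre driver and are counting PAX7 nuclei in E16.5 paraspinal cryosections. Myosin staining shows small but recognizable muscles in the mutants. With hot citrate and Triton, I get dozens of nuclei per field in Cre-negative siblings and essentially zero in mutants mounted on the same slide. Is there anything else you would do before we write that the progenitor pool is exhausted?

Yes, I would look for dim survivors. Removing these regulators can reduce PAX7 per nucleus, and sharing a slide with bright siblings does not test for that. Before blocking, put mutant sections in −20°C acetone for 10 minutes and let them air-dry for 10 minutes. The evidence for this step is slim, so try acetone, citrate and their combination on adjacent sections, with no-primary controls. Recount both genotypes using whichever best reveals specific mutant nuclei. Hold off on "exhausted" until that protocol detects progenitors in younger mutants and independent markers support their later loss.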